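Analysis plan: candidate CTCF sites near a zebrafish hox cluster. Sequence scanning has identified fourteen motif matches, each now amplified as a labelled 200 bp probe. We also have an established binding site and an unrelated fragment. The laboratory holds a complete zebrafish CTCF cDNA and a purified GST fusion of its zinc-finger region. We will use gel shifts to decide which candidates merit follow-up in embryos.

No candidate will be dropped on the strength of the existing fusion alone. The isolated fingers of Drosophila CTCF can leave real sites unshifted, perhaps because they lack helpful flanking residues or fold less well. This is not established for zebrafish, so we will check by running both constructs.

We will express the complete cDNA as a GST fusion in E. coli, a route that yields active fly protein, and verify its integrity. Degradation will prompt cooler induction before any redesign. Both proteins will be titrated against every probe at matched molarity, using pmol = ng ÷ mass in kDa. GST alone, the established site and the unrelated fragment will serve as controls.

Provided the controls are clean, a full-length shift will count as binding even if the fingers give none. Doubtful specificity will be tested by mutating the motif. A negative call requires no shift across a full-length series that shifts the established site. Fingers-only negatives will be entered as inconclusive. Occupancy in embryos will be assessed separately by chromatin immunoprecipitation.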